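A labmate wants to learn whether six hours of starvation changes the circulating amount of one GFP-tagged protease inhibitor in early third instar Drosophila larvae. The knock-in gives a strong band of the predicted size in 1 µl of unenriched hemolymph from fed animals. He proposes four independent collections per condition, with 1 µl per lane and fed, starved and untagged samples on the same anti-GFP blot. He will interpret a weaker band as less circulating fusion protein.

This design supports the reading he intends.

Blank lanes on hemolymph westerns are hard to interpret when different tagged proteins are being screened to see which circulate. With unenriched larval samples, anti-GFP misses many proteins known to be in the blood. A screen therefore needs several known circulating proteins, tagged like its candidates, to estimate how often it fails.

His fusion, however, gives a strong band in fed larvae at the very volume he will load, and those samples will share a membrane with the starved ones. The fed lanes show directly that this protein is detectable. A set of other tagged proteins would add fly work without changing how he reads the comparison.

The standard quantitative procedure is enough.

1. Stage the larvae together and divide each batch between food and a moist, food-free dish for six hours.
2. Bleed both groups in the same way, keep the samples cold, and spin out the cells.
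3. Run a dilution series of fed hemolymph to find imaging conditions under which the signal is proportional to the amount loaded. This matters most here, because a saturated band can conceal a real change.
4. Load the planned equal volumes, alternating fed and starved samples, and use the untagged lane to identify background.
5. Stain for total protein to check the transfer, then probe for GFP and measure the expected band after subtracting local background.
6. Divide the starved signal by the fed signal for each batch, and report the four ratios with their average and spread.

A consistently weaker band means less intact fusion protein per volume of hemolymph. If a properly loaded and transferred starved lane is empty while its fed partner is strong, he can report that the protein has dropped below the detection limit. He should run the experiment as proposed, with no additional tagged lines.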